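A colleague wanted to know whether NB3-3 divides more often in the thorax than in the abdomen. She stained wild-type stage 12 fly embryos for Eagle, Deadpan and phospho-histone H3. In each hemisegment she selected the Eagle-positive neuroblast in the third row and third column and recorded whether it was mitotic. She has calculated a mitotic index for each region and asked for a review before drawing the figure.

The thoracic index probably belongs to another cell. At stage 12 the thorax carries five Eagle-positive neuroblasts per hemisegment, one more than the abdomen's four, which include the NB6-4 glioblast. The additional one, provisionally NB3-4, occupies the coordinates she used, and NB3-3 is its lateral neighbour. Her comparison therefore confounds region with lineage, and scoring more embryos would not repair it.

She should repeat the stain with Msh, giving it priority if channels are short and including Engrailed if possible. After setting aside the posterior NB6-4 and NB7-3, she should have three Eagle-positive candidates in the thorax and two in the abdomen. In both regions, the one without Msh is NB3-3. An Ems stain can confirm that choice. Each embryo's abdomen provides a control, since no neuroblast there should carry both Eagle and Msh medial to NB3-3.

Only then should she score mitosis and recalculate the indices. The detection rate for the fifth cell is not established, so she should also record how often she resolves both neighbours.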